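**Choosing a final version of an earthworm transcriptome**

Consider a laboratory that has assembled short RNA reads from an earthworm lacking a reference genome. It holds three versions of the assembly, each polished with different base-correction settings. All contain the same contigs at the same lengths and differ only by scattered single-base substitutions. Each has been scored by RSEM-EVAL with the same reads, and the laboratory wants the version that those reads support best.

Keep the version with the highest RSEM-EVAL score. That score can mislead when candidates differ in completeness, duplication or joins, because it favors complete assemblies even when they are bloated or misassembled. TransRate may then rank them in reverse. Evidence on this is mixed, so in such cases check both rankings and measure full-length recovery and redundancy separately. Here, however, every version shares the same contigs, lengths and joins. None can gain by carrying extra sequence, and the score differences reflect how well the bases fit the reads, which is exactly the question asked.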